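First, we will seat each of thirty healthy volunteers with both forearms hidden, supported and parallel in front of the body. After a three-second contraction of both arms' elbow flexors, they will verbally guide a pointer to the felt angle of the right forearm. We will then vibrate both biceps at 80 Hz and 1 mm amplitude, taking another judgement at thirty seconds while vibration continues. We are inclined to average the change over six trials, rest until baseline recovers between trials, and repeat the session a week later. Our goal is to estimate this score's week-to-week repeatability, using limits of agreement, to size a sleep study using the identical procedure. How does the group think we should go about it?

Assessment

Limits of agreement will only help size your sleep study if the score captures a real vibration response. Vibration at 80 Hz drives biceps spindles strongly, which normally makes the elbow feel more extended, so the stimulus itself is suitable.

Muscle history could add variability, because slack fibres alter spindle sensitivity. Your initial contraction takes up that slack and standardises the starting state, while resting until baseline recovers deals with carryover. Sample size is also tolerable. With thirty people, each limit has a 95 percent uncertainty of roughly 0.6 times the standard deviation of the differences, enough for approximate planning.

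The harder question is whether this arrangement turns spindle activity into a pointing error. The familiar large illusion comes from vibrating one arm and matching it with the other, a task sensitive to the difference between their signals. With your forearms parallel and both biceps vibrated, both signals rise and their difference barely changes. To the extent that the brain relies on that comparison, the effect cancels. Does your task depend on that comparison alone, though? Your volunteers guide an external pointer by voice, so the indicator does not share the vibration, and the right biceps still signals lengthening. The left arm might alter the size of the response, but this is not a matching task in which a common error drops out.

More importantly, the sleep study will use the identical procedure. Whatever the left arm contributes belongs to the score in both studies, and any weekly fluctuation in that contribution belongs in your limits of agreement. Moving that arm or leaving it unvibrated would give you the repeatability of a different measurement.

I would go ahead as planned, with good confidence. Average the six trials in each session, calculate each volunteer's difference between weeks, and report the mean difference plus or minus 1.96 standard deviations. Use that standard deviation to size the sleep study. Simply record the arm positions and vibrator sites so that you can reproduce them at every visit.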